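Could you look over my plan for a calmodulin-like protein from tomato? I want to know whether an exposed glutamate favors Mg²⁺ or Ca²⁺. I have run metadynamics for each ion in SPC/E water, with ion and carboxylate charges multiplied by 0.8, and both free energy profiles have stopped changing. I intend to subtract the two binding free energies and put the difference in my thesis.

That subtraction could credit your glutamate with a false Mg²⁺ preference of about 3 kJ/mol. A factor of 0.8 describes Mg²⁺ acceptably but can underbind Ca²⁺, which appears to keep more of its charge beside oxygen. I would proceed as follows.

First, simulate each ion with acetate, starting at 0.80 for Mg²⁺ and 0.85 for Ca²⁺. Scale the acetate by the same factor as its ion, and keep the box neutral. Bias both the ion–carboxyl carbon distance and the water coordination number, since water leaves slowly.

Next, convert to standard binding free energies and compare with experiment, aiming for −7.3 to −3.4 kJ/mol for Mg²⁺ and −6.8 to −2.5 for Ca²⁺. Adjust whichever factor misses.

Finally, run the tomato protein with those parameters and report its selectivity next to acetate's. Claim a preference only if it clearly exceeds that baseline, and treat 1–2 kJ/mol as unresolved. The 0.85 value rests on a single acetate fit and has not been validated against protein affinities, so your own acetate check matters.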